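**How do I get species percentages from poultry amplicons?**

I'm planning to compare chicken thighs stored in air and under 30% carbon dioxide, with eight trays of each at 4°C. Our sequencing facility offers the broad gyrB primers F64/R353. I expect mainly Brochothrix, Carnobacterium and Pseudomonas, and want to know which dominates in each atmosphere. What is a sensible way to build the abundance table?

**Best answer**

Pay attention to where your pipeline rejects sequences, since your percentages will describe only what gets through. When rejection tracks the identity of what you're counting, the survivors give a skewed picture. Anatomists meet this when preparing retinas: the thinly populated margin gets cut away, and the remainder overstates the average cell density.

For you, a gyrB-only filter would be the scissors. It would cut deeply into both Firmicutes and spare Pseudomonas, which could then appear dominant in trays where it isn't.

The reason is that these primers amplify parE too. That paralogue contributes around 80% of Brochothrix reads and 70–95% of Carnobacterium reads, while Pseudomonas produces only gyrB. Assign against references for both genes, then use (species gyrB + species parE)/(all gyrB + all parE). Leave the sums unhalved, as they don't overestimate these species. Also run 16S on a few trays, because Brochothrix can remain badly underrepresented even with both genes counted.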